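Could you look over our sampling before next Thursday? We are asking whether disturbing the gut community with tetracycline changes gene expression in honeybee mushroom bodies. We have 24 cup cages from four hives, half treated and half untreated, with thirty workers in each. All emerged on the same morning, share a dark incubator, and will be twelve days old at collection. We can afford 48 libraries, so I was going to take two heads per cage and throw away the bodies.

Keep the bodies, because they tell you which heads to sequence. Despite their shared birthday, your workers probably include both nurse-like and forager-like bees. That distinction is especially strong around the mushroom bodies and can involve about tenfold more genes than a microbiota treatment. Two unclassified bees per cage could easily leave your groups lopsided.

On Thursday, take perhaps ten per cage at random, along with pollen-filled nurses and returning pollen foragers from your hives. Record body and gut weights, grade hypopharyngeal glands blind from 1 to 5, and freeze brains and unwashed, gutted abdomens at −80°C.

Soak each abdomen in hexane for ten minutes, reduce to about 100 µL, and measure hydrocarbons by gas chromatography–mass spectrometry. Group their proportions by Ward's method on Euclidean distances. Bees grouping with real foragers should be lighter, with smaller glands.

Then choose matching state mixtures for both treatments and model treatment, state and batch, with cage within hive as random effects. Matching is a reasoned precaution whose benefit is untested, so compare results with and without state. If a binomial mixed model of all collected bees shows that tetracycline shifts state, choose randomly instead and publish both versions.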